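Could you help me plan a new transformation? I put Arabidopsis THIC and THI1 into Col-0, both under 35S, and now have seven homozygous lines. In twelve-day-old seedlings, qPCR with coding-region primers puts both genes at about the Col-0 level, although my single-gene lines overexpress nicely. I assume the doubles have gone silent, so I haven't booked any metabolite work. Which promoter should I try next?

Keep those seven, because their free thiamin could be over ten times normal. Your primers also count native transcripts, which apparently decline in such doubles, even for THI1, which lacks THIC's riboswitch.

Design primers to a transcribed stretch unique to each construct, verify that Col-0 is negative, and calibrate to a weak confirmed overexpressor. Harvest RNA and metabolite samples from the same plates at one time of day. Measure free thiamin and its monophosphate and pyrophosphate individually by LC–MS/MS. Blame silencing only if transgene transcripts are absent and the metabolites match Col-0.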